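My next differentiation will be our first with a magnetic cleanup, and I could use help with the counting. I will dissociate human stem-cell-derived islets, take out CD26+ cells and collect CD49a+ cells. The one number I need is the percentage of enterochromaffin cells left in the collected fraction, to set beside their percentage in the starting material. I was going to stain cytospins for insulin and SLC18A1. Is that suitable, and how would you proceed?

Yes, insulin with SLC18A1 is the right pair for that number.

I would advise differently if you were assigning bulk RNA or protein to β cells. For one embryonic line and protocol, this cleanup lets δ cells through, at up to roughly a sixth of the product. Since labs report different outcomes, bulk work calls for checking one's own cells with insulin and somatostatin. Your endpoint is the enterochromaffin percentage, though. Somatostatin does not identify those cells, and any δ cells will simply be counted among the total nuclei, where they belong.

1. Set aside part of the dissociated suspension before adding beads. Take the second sample from the final CD49a+ fraction of the same batch.
2. Spin both onto slides at a density low enough to separate neighboring cells. Fix and permeabilize them identically.
3. Apply the insulin and SLC18A1 antibodies, followed by distinguishable secondaries and a nuclear counterstain. Prepare an extra slide with the primaries left out.
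4. Use that slide to judge background, and confirm that you can see convincing SLC18A1-positive cells in the starting material. If you find none, try the antibody on a known positive sample.
5. Photograph fields in a fixed pattern across each spot, using the same exposure for both samples.
6. Classify several hundred cells per slide as insulin-only, SLC18A1-only, both or neither. Inspect apparent double positives for overlap, and list true ones separately. Count more cells if SLC18A1-positive cells are scarce.
7. Divide the number of SLC18A1-positive, insulin-negative cells by all nuclei scored, and multiply by 100. Keep the double-negative cells in the denominator.

Present the starting and final percentages side by side with their raw counts, and run the experiment with the antibodies you have chosen.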